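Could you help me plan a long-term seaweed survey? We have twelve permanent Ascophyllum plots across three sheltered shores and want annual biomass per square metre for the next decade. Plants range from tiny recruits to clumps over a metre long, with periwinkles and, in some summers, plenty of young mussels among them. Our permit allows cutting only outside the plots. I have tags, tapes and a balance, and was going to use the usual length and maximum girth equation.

Build the survey around a measurement you can still take in the heaviest mussel year, which means measuring girth near the base. Mussels bind the canopy with byssus threads and add to its maximum girth, so changing settlement can look like seaweed growth and loss. Untangling the shoots snaps them and removes biomass from your plots. An excellent calibration reveals neither problem.

1. Tag individuals, treating all shoots on one holdfast as one plant. Measure length (L) from holdfast to longest tip.
2. On plants over 10 cm, measure circumference (c) around all shoots, 2–3 cm above the holdfast. Leave bound shoots alone and note the fouling. Standardise tape height and tension, since a 10% error here can shift estimated mass by about a fifth.
3. Record only length for plants of 2–10 cm. Just count smaller ones, which weigh almost nothing.
4. Outside the plots, measure about 200 plants identically, covering all sizes and all three shores. Then harvest, clean and weigh them to obtain mass (B).
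5. Fit ln(B) = a + b ln(L × c), and compare it with versions using L × c² and length alone. Fit the small plants separately against ln(L). Test whether slopes differ among shores before pooling.
6. Back-transform with a bias correction. For roughly normal log residuals with variance s², multiply exp(predicted ln B) by exp(s²/2). Sum the plants and divide by plot area.
7. Remeasure some plants to check repeatability, and compare plot estimates with harvested quadrats nearby. A gap could reflect location as well as method.

Expect roughly twice the log-scale scatter of the usual equation, and trust plot totals more than small changes in single plants. The case for inflation and breakage rests on limited field experience, without measured effect sizes. You can check it by taping fouled plants outside the plots before and after cleaning, and weighing whatever breaks off.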